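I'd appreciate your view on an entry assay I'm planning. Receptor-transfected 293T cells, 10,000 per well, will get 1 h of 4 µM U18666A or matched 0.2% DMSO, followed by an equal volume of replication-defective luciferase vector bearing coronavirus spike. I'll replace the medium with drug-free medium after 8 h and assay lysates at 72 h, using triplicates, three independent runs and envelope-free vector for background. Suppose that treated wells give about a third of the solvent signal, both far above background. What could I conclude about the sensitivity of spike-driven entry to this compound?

I'll follow a treated cell through the experiment. During the first hour, U18666A accumulates in its acidic compartments and blocks NPC1-dependent cholesterol export. Adding vector halves the concentration to 2 µM and the DMSO to 0.1%, which is still an active drug dose. Cholesterol continues to build up over the next eight hours, while particles bind, are internalised and fuse. So the cell is drug-affected during the period that matters.

After the medium change, it has more than two days to recover. Could that erase the effect? Free vector has been removed, and retained particles lose infectivity over hours, so recovery cannot simply restart the infection. A few stalled particles might enter late, but that would shrink the difference between treatments, and so would not explain the reduction.

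I also wonder whether the cell might admit the vector normally but make less light, through toxicity or impaired steps after entry. That would have to remove about two thirds of the output to account for the result. Nine hours at 2 to 4 µM is a mild exposure for 293T cells, and most luciferase is made long after washout. The compound's established actions are on cholesterol handling and endosomes, which makes entry a much likelier target than reverse transcription or expression. Solvent and medium changes are matched, and the envelope-free control shows that the signal depends on spike.

I would conclude that spike-driven entry in these cells is sensitive to U18666A, with transduction reduced by about two thirds under a 4 µM pretreatment and 2 µM infection regimen. I wouldn't extend that to a potency value, a direct spike interaction with NPC1, or cells that favour surface fusion. A parallel VSV-G vector and viability reading would support a further claim of selectivity for spike, but the basic interpretation is reasonable.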